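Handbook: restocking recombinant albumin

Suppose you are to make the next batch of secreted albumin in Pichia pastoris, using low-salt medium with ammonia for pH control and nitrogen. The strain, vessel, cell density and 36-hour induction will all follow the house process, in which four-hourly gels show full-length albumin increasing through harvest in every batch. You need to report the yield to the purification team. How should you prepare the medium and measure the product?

Use the usual medium with ammonia alone, and measure the yield at harvest.

A harvest measurement misleads when protein is secreted and then destroyed. That can happen to the malaria antigen AMA1 in ammonia-fed Pichia KM71H, where the entire product can suddenly disappear. A band that comes and goes is the reason to test 5 g/L ammonium chloride in the starting medium. Here, intact albumin accumulates to the end in repeated runs of the very process you will use, so there is no such loss to prevent.

1. Prepare the house salts and trace metals as written. Whether ammonium chloride might protect a product through nitrogen or through ionic strength, this culture does well without it.

2. Calibrate the pH probe and fill the ammonia reservoir. The same feed controls pH and supplies nitrogen, so it must last the whole run.

3. Inoculate from the usual cell bank and grow to the usual density. Your confidence in the process rests on that strain at that biomass.

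4. Induce with the standard methanol feed for 36 hours. This keeps the harvest within the period over which albumin is known to accumulate.

5. Take the routine samples for the batch record. Extra vessels comparing salts would tell you nothing about rescue, because the unsupplemented culture keeps its product.

6. Chill and clarify the harvest, and record the supernatant volume. Cells take up a substantial part of a dense culture, so using the whole broth volume would overstate the yield.

7. Run dilutions of the supernatant on a reducing gel beside known amounts of albumin. Use a dilution within the range of the standards, because overloaded bands cannot be quantified reliably.

8. Multiply the concentration, corrected for dilution, by the supernatant volume. Report that figure as the yield and send the batch for purification.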